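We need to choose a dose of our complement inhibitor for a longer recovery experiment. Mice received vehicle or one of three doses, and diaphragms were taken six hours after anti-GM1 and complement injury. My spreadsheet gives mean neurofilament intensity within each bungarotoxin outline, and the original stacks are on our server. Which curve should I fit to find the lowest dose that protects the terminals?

Rescore the stacks before fitting anything. At this stage, broken neurofilament can stay bright, flattening an intensity curve even when the drug works. Pick at least 100 endplates per mouse by bungarotoxin alone. Blind to dose, and using uninjured tissue as your reference, call each terminal normal (continuous branches), fragmented (disconnected pieces) or absent. Fit dose against 100 × normal / all scored terminals, with one value per mouse. Even brilliantly stained fragments count as injury. Choose a dose where continuous branching approaches the uninjured level.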